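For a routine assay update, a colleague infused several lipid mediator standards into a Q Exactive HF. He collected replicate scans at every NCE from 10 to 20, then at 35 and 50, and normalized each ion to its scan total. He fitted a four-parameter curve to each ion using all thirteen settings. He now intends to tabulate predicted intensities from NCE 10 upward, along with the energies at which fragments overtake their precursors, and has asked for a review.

Overlay the replicate intensities at NCE 10, 18 and 20 before using any of these fits. On the HF, mediator breakdown curves are often level below about 18. If that holds here, nine of his settings count as one, leaving effectively five energies for four parameters and nothing between 20 and 35. A smooth model may also distort the useful region as it tries to follow the level stretch.

If 10 and 18 agree within scatter, he should exclude the points below the edge, acquire 22, 24, 27, 32 and 40, and refit. If 20 also agrees, the edge lies higher and the close spacing should move with it. If 10 and 18 differ, his low points carry information and should stay. Each standard needs this check, since the behavior has not been documented for every compound.

He should then examine residuals at both ends and tabulate predictions only above the edge. Wherever a fragment already exceeds its precursor on the plateau, the crossover entry should read "unresolved".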